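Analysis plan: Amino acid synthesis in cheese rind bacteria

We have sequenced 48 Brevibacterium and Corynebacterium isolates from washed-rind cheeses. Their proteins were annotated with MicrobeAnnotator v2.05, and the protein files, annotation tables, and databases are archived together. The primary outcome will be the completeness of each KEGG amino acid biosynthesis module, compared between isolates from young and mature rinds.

Remove every KEGG Ortholog (KO) lacking a numeric threshold in the archived KOfam metadata before calculating completeness. Our annotator accepts matches to those profiles regardless of score or e-value, so absent steps can appear present.

We will reinstate such hits only if they score at least as well as the profile's weakest training sequence. Without rescoring, dependent modules will be reported as unassessed.

Unannotated proteins will then be searched without filtering. Each will receive a KO only when all its hits with e-values at most 1e-5 and at least half the threshold score name that KO.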